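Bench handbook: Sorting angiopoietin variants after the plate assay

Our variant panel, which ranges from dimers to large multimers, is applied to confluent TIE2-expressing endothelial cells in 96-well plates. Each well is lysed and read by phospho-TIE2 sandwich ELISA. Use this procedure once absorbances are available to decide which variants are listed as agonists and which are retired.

Retiring every baseline variant could discard weak agonists, because ELISA blends their small junctional response with all the unstimulated TIE2.

1. Retest those variants on confluent imaging plates for an hour, with vehicle and angiopoietin-1 as references.
2. Fix and immunostain phosphorylated and total TIE2 to preserve location.
3. Mask several hundred junctions per variant, ignoring phospho brightness to keep selection fair.
4. Compute background-subtracted phospho/total within masks to correct for receptor accumulation.
5. Keep variants that reliably surpass vehicle across at least three independent runs. Supporting evidence is limited, so check that soluble TIE2 blocks them.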